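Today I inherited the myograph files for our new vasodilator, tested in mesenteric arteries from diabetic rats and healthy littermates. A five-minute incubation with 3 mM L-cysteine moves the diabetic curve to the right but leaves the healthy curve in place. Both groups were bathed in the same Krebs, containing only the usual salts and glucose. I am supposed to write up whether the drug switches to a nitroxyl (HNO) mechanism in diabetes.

Before claiming a switch, I should ask what a pure HNO donor would do here. It could give this very pattern. Without a chelator, cysteine can inhibit Angeli's salt in diabetic arteries yet barely affect it in healthy ones, where EDTA restores the inhibition. My healthy curves are thus inconclusive, though the diabetic inhibition stands.

I will request new curves with 26 µM EDTA present throughout. Each group needs both our drug and Angeli's salt, with and without the same cysteine pretreatment. The EDTA evidence rests on a single donor, and metal contamination varies, so those controls must show that our baths work.

For each pair, I will subtract the cysteine pEC50 from the control pEC50 and compare maxima, with confidence intervals for both. A loss of either potency or maximal relaxation counts. Inhibition of both agents would support HNO without proving it, inhibition of Angeli's salt alone would argue against extracellular HNO, and inhibition of neither would mean a failed assay.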